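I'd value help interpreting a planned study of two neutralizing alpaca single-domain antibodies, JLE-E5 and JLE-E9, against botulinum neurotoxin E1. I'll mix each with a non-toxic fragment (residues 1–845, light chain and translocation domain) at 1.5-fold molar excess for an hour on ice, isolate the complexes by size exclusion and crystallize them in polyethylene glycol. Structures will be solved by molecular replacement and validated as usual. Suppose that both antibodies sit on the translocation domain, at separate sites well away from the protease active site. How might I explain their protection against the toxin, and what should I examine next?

Let's follow the fragment first. It spends an hour on ice with antibody, passes down a column and then sits for days in polyethylene glycol. Could losing its receptor-binding domain, or gaining an antibody, leave it in a misleading shape? We would need a substantial rearrangement to misplace an epitope, and that is unlikely. These toxins are modular, the long translocation helices and the belt around the light chain remain, and both complexes survive size exclusion in solution. We can superpose our structures on intact type E toxin to confirm the fold and see whether either antibody approaches the missing domain.

Now let's follow the toxin into a neuron. It binds receptors, is endocytosed and within minutes meets a pH of roughly 5 to 5.5. The translocation domain then rearranges, engages the membrane and delivers the light chain, which is released by disulfide reduction and cleaves SNAP-25. Our crystals most likely show the state before that change. This is the right state for mapping recognition, but it cannot show us the blocked step, and the antibodies must stay attached in acid to act there. That is quite plausible for tight binders and easy to measure.

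So our best explanation is that both antibodies prevent delivery of the light chain, either by restraining the acid-triggered rearrangement or by obstructing membrane insertion, possibly in different ways at their separate sites. Neither needs to touch the active site. Next we should measure binding at neutral and endosomal pH, then test whether each antibody blocks the fragment's acid-induced liposome association and dye release, using an irrelevant single-domain antibody as the control. We should also check SNAP-25 cleavage by the reduced fragment and, with a catalytically inactive full-length protein, neuronal binding. Preserved cleavage and binding alongside blocked membrane activity would strongly support inhibition of translocation.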